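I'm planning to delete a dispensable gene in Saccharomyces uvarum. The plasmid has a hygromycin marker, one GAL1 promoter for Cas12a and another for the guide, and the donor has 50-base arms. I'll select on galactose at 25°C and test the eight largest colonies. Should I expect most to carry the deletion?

I wouldn't count on it. Ranking burdened cells by growth favours any that have slipped the burden. A heat-sensitive yeast mutant can likewise seem rescued by a deletion when it has really regained its unstable protein, possibly through a second mutation selected during growth.

Here editing is the burden, and recombination between your promoters could disable it while sparing the marker. Your eight would then understate how well the system works.

In S. cerevisiae, two-GAL1 plasmids tend to give large colonies that are poorly edited, probably for that reason, so one picks small even when the edit is harmless. Your species needs checking. Plate thinly, let the small colonies develop, and test about ten beside your eight, using primers outside the donor arms. Favour whichever class yields more deletions.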